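When you move the Eggerthella lenta dopamine or catechin dehydroxylase into Gordonibacter urolithinfaciens, an insert carrying only the structural subunits and regulators is inactive. These enzymes need accessory genes that this host does not functionally replace. The usual minimal insert therefore costs a round of cloning and can make you reject the right enzyme.

Adding each enzyme's own accessory set gives activity in this host, though not in Escherichia coli. For dopamine, transfer dadhA–I with dadR and dadS. For catechin, transfer cadhABC and cadR with the shared accessory genes at the end of their tandem dehydroxylase array. Keep the sets matched, because the catechin set does not support the dopamine enzyme.

Do not choose genes by annotation alone. In G. urolithinfaciens, deleting any one of dadhD–H abolishes dopamine dehydroxylation, and these include a helicase-domain gene and a hypothetical gene that are easy to dismiss. The five probably contribute to expression, enzyme maturation and electron transfer. The predicted membrane anchor dadhC, the regulator dadS and the ferredoxin dadhI are each dispensable, but retest activity if you remove them together.

Do not rely on substrate induction alone either. The dopamine accessory genes are induced with their enzyme, but the catechin set is constitutively expressed, so selecting only induced genes misses it.

For other Eggerthella-type catechol dehydroxylases, the requirement is not established, but include their accessory sets by default, since several are active when transferred this way. Smaller inserts do work in some cases. Subunits and regulators suffice for the dopamine enzyme in E. lenta DSM 2243, and the Gordonibacter-type enzyme Gs Vadh works in G. urolithinfaciens without a transferred accessory set.

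Judge each construct by product formation, for example by LC–MS/MS, alongside the donor strain and an empty-vector control. Detecting protein is not enough, because the dopamine enzyme is still made when most of its required accessory genes are individually missing. Catechin must be ring-opened before dehydroxylation, which G. urolithinfaciens cannot do, so supply ring-opened (+)-catechin or co-incubate with a strain expressing the cleaving enzyme Cber.

Before cloning an Eggerthella-type enzyme for Gordonibacter, inspect the entire locus, including the ends of any tandem array. Build your first construct with the subunits, the regulators and that cluster's complete accessory set, even the genes that look irrelevant or are not induced.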